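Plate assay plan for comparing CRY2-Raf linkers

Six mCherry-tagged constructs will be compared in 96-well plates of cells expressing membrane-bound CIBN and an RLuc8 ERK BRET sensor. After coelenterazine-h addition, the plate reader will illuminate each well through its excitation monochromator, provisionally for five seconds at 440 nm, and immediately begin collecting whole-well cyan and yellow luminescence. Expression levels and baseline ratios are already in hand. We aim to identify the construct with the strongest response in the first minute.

We will replace the provisional stimulus with 100 ms of narrowband 490 nm light. Exposure near 440 nm can depress RLuc8/coelenterazine-h cyan emission for up to about two minutes, so even inactive constructs could show a rising yellow/cyan ratio.

We will use the lowest dose giving reliable mCherry recruitment, checked by imaging at matched irradiance and duration. Because support for these settings is limited to HeLa cells, every plate will include identically pulsed wells containing sensor and substrate without CRY2. Constructs will be ranked only if those wells keep a flat ratio.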